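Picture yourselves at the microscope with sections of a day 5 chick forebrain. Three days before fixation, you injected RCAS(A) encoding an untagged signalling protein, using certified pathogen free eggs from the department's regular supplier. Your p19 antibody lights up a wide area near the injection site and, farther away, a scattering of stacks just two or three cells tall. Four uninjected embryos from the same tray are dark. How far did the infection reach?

You cannot tell yet, because the chicken may have made that protein itself. P19 is part of Gag, and inherited proviruses commonly express Gag in certified embryos, in wide areas or in just such tiny stacks.

You will point to your four controls. But embryos in one tray differ. Suppose a third are positive. Two-thirds to the fourth power is about 20%, so one time in five you would see four dark controls anyway. And even forty would not tell you about this particular embryo. Adding p27 is no help, since the two appear together.

So look for something only your vector has. Its envelope is subgroup A, whereas the inherited ones are E. Put chicken anti-A serum on fixed cryosections overnight at 4°C, starting at 1:5000, and follow with fluorescent anti-IgY. There is little published support for that serum, so test it on known infected tissue and on uninjected Gag-positive tissue, which should stay dark. Include a secondary-only slide. Without serum, hybridize to the A-specific parts of gp85. Draw your boundary around the envelope signal.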